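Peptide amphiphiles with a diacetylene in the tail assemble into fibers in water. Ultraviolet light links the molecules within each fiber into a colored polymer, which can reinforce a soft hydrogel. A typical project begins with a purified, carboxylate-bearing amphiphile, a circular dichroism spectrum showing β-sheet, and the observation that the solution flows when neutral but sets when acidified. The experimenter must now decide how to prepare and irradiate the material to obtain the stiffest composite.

Choose the conditions by measuring how much polymer forms. Since the reaction requires aligned monomers, the acid-set gel looks like the natural starting point. However, suppressing charge can reduce polymerization, apparently because the diacetylenes need a particular orientation that stronger assembly does not guarantee. A runny solution may already contain long, reactive fibers. Neither β-sheet content nor stiffness before irradiation reliably predicts reactivity.

1. Dissolve the amphiphile in water without added salt, starting at pH 7. No gelation step is needed, and light may only thicken the liquid.
2. Prepare samples of about 5 mM at pH 5, 7 and 9. If possible, include variants with more and fewer charged residues, since even one can matter greatly.
3. Irradiate, collecting spectra from 30 seconds to one hour. Rank conditions by absorbance integrated from 400 to 700 nm, then refine the pH around the best. A high A640/A530 ratio indicates ordered, blue polymer. Neither quantity gives absolute conversion.
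4. Bring every composite component to the selected pH before mixing. Begin with 50 mM amphiphile in 10% multiarm PEG. Try a cross-linker charged oppositely to the fibers, which can raise stiffness severalfold.
5. Add the cross-linker last, let the matrix set, and irradiate under mineral oil. Use the time at which the slowest sample's modulus plateaus. Under an intense 365 nm lamp, 45 minutes is a reasonable first estimate.
6. Compare storage moduli before and after exposure at 0.1% strain and 1 Hz, alongside a nonpolymerizing control. Efficient polymerization can stiffen a gel by tens of times.
7. Measure again under service conditions, since a day in buffered saline can remove most of the stiffness.

The evidence for pH 7 is narrow, and the packing explanation is inferred. Other molecules, particularly cationic ones, may peak elsewhere, so repeat the screen whenever the sequence, salts or lamp change.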